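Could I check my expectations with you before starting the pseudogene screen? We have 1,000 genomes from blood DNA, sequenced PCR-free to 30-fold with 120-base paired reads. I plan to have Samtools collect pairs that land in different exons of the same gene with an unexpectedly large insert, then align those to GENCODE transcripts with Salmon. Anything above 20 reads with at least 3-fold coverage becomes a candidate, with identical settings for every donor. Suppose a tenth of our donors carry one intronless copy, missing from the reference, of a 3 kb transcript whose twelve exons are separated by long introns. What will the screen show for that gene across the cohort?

Let me first see whether one copy gives enough signal. At 30-fold total depth, a heterozygous insertion gets about 15-fold, or roughly 375 reads across 3 kb. Because the copy is missing from the reference, those reads should map to the parent gene's exons. These average 250 bases, so with typical fragments of roughly 350–450 bases, many pairs will land in different exons, and the long introns will make their inserts look enormous.

I do lose pairs lying within one exon and some reads that straddle junctions. Three-fold coverage needs about 75 reads, however, so I would have to lose four fifths of them to fail. Even with a long terminal exon, I'd roughly expect 100–250 to survive. Salmon may divide these among isoforms, so I would read the totals per gene.

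Could artefacts make non-carriers pass? Chimeric fragments are rare in PCR-free libraries and would have to join exons of this particular gene dozens of times in one donor. Mismapping is more systematic, but reads from a related pseudogene already in the reference should mostly align there as ordinary pairs. Nothing here suggests either source would approach the threshold.

I therefore expect the gene to be called in nearly all of the roughly 100 carriers, with on the order of 100–250 reads and 4- to 10-fold coverage, while the other 900 or so show zero or a few stray reads. That identifies the parent gene and its carriers, although locating the insertion will require pairs anchored in flanking DNA.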